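A ratio can invent an effect whenever the experiment disturbs the quantity underneath the line. I found two examples in today's reading.

Yeast researchers locate a protein on DNA by attaching a cutting enzyme, then dividing its signal by that of unattached enzyme. Some mutations boost the unattached enzyme's abundance and activity, so the protein appears to have let go when it hasn't.

On Western blots, phosphorylated AKT kinase is routinely divided by total AKT. Hours of exposure to certain inhibitors can reduce that total, though nobody knows why, and the rise in phosphorylation is overstated. The errors run opposite ways, but both come from trusting a responsive reference.

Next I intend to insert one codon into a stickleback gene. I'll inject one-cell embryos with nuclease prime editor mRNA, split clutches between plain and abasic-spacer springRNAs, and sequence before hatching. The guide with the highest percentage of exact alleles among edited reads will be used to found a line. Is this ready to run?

Edited reads are my reference, and guide design can change them enough to decide the winner. The spacer is meant to stop the editor copying scaffold. If those faulty products simply drop out of the edited class, I have the AKT case, the yeast case in reverse: a better score with no more of what I want.

The arithmetic can't tell me whether they drop out or become exact. In cultured human cells the spacer helps, but in zebrafish embryos it raises precision with no detectable rise in yield, and pegRNAs with short homology arms deliver several times more exact insertions. Stickleback may follow zebrafish, which I need to test. Before starting, I'll add a pegRNA with a 13-nt arm and a 10–13-nt primer-binding site, allow ten individually sequenced embryos per guide, and rank by exact reads out of all reads.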